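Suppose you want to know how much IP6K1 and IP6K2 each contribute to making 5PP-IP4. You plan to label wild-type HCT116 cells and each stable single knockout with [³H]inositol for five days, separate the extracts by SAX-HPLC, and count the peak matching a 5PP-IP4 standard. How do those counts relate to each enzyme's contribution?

Usually the whole peak is called 5PP-IP4, yet some survives deletion of both kinases. Counts add wherever compounds co-elute, so write the lipid-normalized peak as P = D + U, an IP6K-dependent part plus an unidentified remnant.

In a double knockout, D = 0, so P measures U. Assuming equal U across genotypes, which isn't guaranteed, each line has D = P − P(double knockout).

Including the neighboring minor IP5 peak would inflate the amount subtracted, because it rises in the double knockout. Therefore, add that line, integrate the two peaks separately, and compare D across genotypes as "IP6K-dependent signal."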